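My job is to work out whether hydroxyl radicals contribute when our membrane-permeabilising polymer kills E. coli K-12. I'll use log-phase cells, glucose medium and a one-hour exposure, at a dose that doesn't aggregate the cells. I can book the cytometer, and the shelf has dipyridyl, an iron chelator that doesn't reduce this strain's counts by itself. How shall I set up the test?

Clumping would be the first objection to plate counts with a polymer, but it doesn't occur at this dose. What bothers me more is that I would be switching off a pathway in damaged cells with a tool whose safety is known only in intact ones. Two treatments together can do what neither does separately, and a survival figure can't tell me whether the switch worked.

Say I add dipyridyl, expecting it to withhold the iron that generates radicals, and the cells die anyway. I'd be tempted to cross radicals off. Yet they might still be there, or the chelator might be hurting as much as it helps.

In fact, dipyridyl that does no harm alone can push up the radical signal, DNA breaks and killing with a membrane-active compound. Nobody knows why or how often, and other labs get protection with agents such as colistin. I have to find out which way our polymer goes.

I'll run solvent and polymer at 0, 250 and 500 µM dipyridyl, from three independent cultures. Each condition gets a colony count and a radical measurement with hydroxyphenyl fluorescein, plus a no-dye tube. I'll calculate killing against the matching chelator-only count. Unless the signal falls in co-treated cells, I'll call any lack of rescue inconclusive.

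Even if dipyridyl protects, I'll compare killing and fluorescence in air and without oxygen, leaving the chelator out. For that I need anaerobic starters, purged medium and an obligate aerobe, which should fail to grow.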